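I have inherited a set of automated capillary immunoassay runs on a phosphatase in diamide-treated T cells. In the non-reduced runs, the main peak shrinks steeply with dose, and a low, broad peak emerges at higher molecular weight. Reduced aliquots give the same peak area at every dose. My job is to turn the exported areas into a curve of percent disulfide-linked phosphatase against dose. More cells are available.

Plotting peak loss as percent linked could count unseen monomer as complex. This instrument still relies on an antibody, and oxidized phosphatase might sit at its usual size unrecognized. That small upper peak makes me suspicious. Peak ratios share the bias, and the reduced aliquots would recover either way.

I need size sorted before reduction, so I'll move to slab gels with the same antibody. I'll block thiols with N-ethylmaleimide before lysis, run each dose non-reduced, and cut out the lanes. I'll try 500 mM DTT at 65 °C for 15 minutes, adjusting the concentration until recovery levels off, then run each strip across a second gel and blot.

Protein that was monomer all along lands on the diagonal (D). Protein freed from complexes lands level with it, off the diagonal (C). My curve will be C/(C + D), from unsaturated signals.

I'll label it approximate, since big complexes may enter gels poorly. The evidence for masking comes from one protein, so I'll check whether mine shows monomer returning on the diagonal.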